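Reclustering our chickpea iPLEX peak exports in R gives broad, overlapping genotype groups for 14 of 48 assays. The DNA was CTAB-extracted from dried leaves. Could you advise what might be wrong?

The likeliest cause is variable DNA quality. CTAB extracts of dried leaves often carry polysaccharides, phenolics and salt, and weaker assays suffer first. With 34 assays behaving, a general run failure is unlikely.

Check the analysis first, because that is free. Plot allele fraction, B/(A + B), against total peak area, coloured by plate, and compare with Typer's plots. Exports can include weak wells that Typer rejects, and their ratios smear clusters. Remove wells whose stronger allele has a signal to noise ratio below about 5, and cluster plates separately if they are offset. Absent alleles often receive a small area too, spreading homozygotes inward, so subtract each peak's exported area uncertainty from its area before taking the fraction, setting negatives to zero. This can tighten homozygotes while barely moving heterozygotes, though not every assay will gain, so plot both ways. Chickpea is mostly homozygous, so forcing three groups can also create overlap.

If the same samples stray across assays, with plenty of unextended primer, suspect the DNA. Rerun eight poor and four good samples neat, at 1:5 and at 1:20. Improvement on dilution means inhibitors, so dilute or column clean, aiming for 5 to 10 ng per reaction measured by fluorescence. If dilution makes things worse, check quantity and degradation, and extract young leaves with 1 to 2% PVP if needed.

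If good samples also scatter, inspect the spectra. Peaks 22 or 38 Da above another are sodium or potassium adducts and call for better resin desalting. If the 14 share a multiplex, remake its primer mix. For persistent offenders, search the primers against the chickpea genome for duplicate targets, then redesign or drop them.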